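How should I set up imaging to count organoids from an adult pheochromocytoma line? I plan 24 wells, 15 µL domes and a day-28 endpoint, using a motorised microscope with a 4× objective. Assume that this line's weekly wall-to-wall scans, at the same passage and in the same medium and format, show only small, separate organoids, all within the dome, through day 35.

Best answer: Choosing an imaging area means choosing what goes uncounted, and that biases a result if a particular part of the population lies beyond it. Rinsing seedling roots does something similar, stripping off clumped bacteria so that strong colonisers score poorly.

Pheochromocytoma cultures can have this problem, with organoids arising outside the matrix while a dense cluster inside passes for a giant one. But an undercount requires organoids in the excluded area. Your scans cover that area, under your conditions and beyond your endpoint, and show neither outside growth nor a cluster.

That is the evidence needed to narrow the field, so image the dome as usual. Tile it at 4× through its full depth, apply one size threshold, and report day-28 organoids per viable cell plated.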